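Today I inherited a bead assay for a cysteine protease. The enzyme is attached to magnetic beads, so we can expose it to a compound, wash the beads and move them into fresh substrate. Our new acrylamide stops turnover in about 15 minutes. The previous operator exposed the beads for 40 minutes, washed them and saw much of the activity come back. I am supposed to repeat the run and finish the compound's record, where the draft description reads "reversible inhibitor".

The signal after a wash comes from enzyme that was free or has let go of its inhibitor. With the compound present, a tightly bound enzyme and a permanently modified one are equally silent. An acrylamide is a mild electrophile, and conversion from the first state to the second could take hours. The 15-minute shutdown therefore cannot tell me when to wash, just as it could not tell me when to dilute in solution. For now, the mechanism is undetermined.

What I need most is a second, much longer exposure. I will give separate bead portions excess compound for 1 hour and 12 hours, after checking that the enzyme and compound can last that long. Each time gets its own vehicle beads, washed identically, or I would mistake overnight decay for inactivation. Known reversible and irreversible inhibitors will go through both schedules too.

After washing, I will add substrate at about five times Km and follow product, P, over time, t. For bending traces I will fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, with vᵢ and vₛ as the starting and final rates and k as the recovery rate constant. My recovery value is R = vₛ/v(control), using vehicle beads of the same age.

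If R is substantial and holds steady, I can write "reversible over 12 hours". If it drops towards zero, I will provisionally write "slow irreversible inactivation". Negligible R at both times would mean irreversible on that timescale, though I would then need to explain the earlier run. A partial drop calls for more exposures, since 12 hours is only a first guess. Assuming first-order loss, the slope of ln R against exposure time will suggest how far to go.

A stubborn reversible complex could also survive washing. I will look for traces that curve upwards, then treat soluble enzyme, remove free compound and request native mass spectrometry to see whether the adduct survives high collision energy. The record will give the exposure times and apply to this protease only.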